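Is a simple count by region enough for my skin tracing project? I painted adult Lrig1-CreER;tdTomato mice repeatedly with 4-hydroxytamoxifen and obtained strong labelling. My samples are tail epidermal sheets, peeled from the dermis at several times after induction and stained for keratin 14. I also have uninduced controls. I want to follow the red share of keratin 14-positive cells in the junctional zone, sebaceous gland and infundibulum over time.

The fibroblast territory marked by Lrig1-CreER depends on how efficiently it is induced. In back skin, sparse E16.5 induction picks out chiefly dermal papilla and arrector pili. Efficient induction also marks plentiful dermal sheath cells, fibroblasts of the reticular layer and the odd Sca1+ cell among adipocytes, and repeated topical dosing in adults gives a similar picture. That causes trouble when someone scores fibroblasts and assumes that the lower dermis must be blank.

You have peeled the dermis away and are counting keratin 14-positive epithelial cells, so the depth of fibroblast labelling has no bearing on your measurement. Your simple count is the right approach.

Define the three regions by the same anatomical landmarks throughout. In each one, divide the cells positive for both tdTomato and keratin 14 by all keratin 14-positive cells. Sample several follicles per animal, and plot one value per mouse and region against time. Your earliest collection shows the starting distribution, while the uninduced sheets show background recombination. You do not need extra fibroblast markers or a second driver.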